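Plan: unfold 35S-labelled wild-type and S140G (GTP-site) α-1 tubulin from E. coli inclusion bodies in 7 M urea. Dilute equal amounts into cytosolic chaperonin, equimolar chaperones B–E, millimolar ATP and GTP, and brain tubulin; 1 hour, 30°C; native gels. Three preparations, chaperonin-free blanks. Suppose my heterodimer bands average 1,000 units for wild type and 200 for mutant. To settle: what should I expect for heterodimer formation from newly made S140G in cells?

The substrate comes out of urea, whereas in cells it comes off a ribosome. Could that create the difference? It would require S140G to fail at a step peculiar to refolding. But tubulin cannot fold unaided from either starting point: both routes go through chaperonin capture, ATP-driven release and the tubulin-specific chaperones. Those are supplied, along with GTP and brain tubulin as a source of β-subunit. Both proteins start unfolded in equal amounts, so losses on dilution should be shared, lowering absolute yields while leaving the ratio much the same. A GTP-site change also has a direct reason to impair the common pathway, since GTP binding stabilises α-tubulin folding intermediates. The urea route is therefore an unlikely source of a fivefold gap across three preparations.

Mutant yield is 200/1,000, or 20% of wild type. Expect newly made S140G to form heterodimers in cells, but substantially less efficiently. A several-fold reduction is a reasonable rough estimate, with the exact figure depending on cellular chaperone supply and turnover.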